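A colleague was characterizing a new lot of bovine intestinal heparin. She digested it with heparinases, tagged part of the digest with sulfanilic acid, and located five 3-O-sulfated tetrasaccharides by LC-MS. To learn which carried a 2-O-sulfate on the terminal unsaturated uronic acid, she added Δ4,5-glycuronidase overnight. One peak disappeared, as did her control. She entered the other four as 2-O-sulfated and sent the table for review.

Those four entries should read "unassigned." A 2-O-sulfate does block glycuronidase, but 3-O-sulfated tetrasaccharides with a free 2-OH often resist too. The enzyme prefers a 6-O-sulfated neighboring glucosamine, and bovine intestinal heparin is low in 6-O-sulfate. Her control shows only that the enzyme was active. The peak that disappeared can reasonably be called 2-OH.

She should test the position directly with Δ4,5 2-O-sulfatase. This means diluting 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and incubating it with 20 milliunits of sulfatase alone for 24 hours at room temperature. Compared with an untreated aliquot, a 2-O-sulfated peak will shrink while a product 79.96 Da lighter grows at a different retention time. An unchanged peak probably has a free 2-OH.

She should then record spectra of the untagged compounds beside known examples of both types. Terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. An entry becomes firm when the spectrum and sulfatase result agree, and otherwise remains tentative.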